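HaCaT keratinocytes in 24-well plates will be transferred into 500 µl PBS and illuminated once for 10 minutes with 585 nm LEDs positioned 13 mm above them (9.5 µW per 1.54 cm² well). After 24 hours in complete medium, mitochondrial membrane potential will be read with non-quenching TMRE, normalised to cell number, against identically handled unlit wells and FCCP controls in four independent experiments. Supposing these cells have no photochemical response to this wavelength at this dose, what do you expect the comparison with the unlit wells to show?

With photochemistry excluded, a difference would need some other route from the lamp to the cells. The obvious candidate is heat, since temperature affects respiration and only the lit wells sit under working LEDs.

The light delivers 9.5 µW for 600 seconds, which is 5.7 mJ per well, or about 3.7 mJ/cm². Warming 500 µl of PBS takes about 2.1 J per degree. Even if every photon were absorbed and no heat escaped, the temperature would rise by only about 0.003 °C. In practice, PBS and a thin monolayer absorb very little at 585 nm, and any heat deposited in the cells spreads quickly into the liquid. A change that persisted for a day would plausibly require warming by a degree or more, hundreds of times this upper limit.

The diodes also produce waste heat. However, even if each consumed a thousand times the optical power reaching its well, and all of that entered the liquid, the rise would be roughly 3 °C. Both assumptions are extreme, because most waste heat leaves through the mounting and little crosses a 13 mm gap downwards. A realistic rise is a small fraction of a degree.

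Ten minutes in PBS, with some cooling outside the incubator, could briefly disturb the cells, but the unlit wells share that treatment and both groups have 24 hours to recover. TMRE is used a day after illumination, so the LEDs cannot bleach it or drive dye phototoxicity.

The illuminated wells should therefore show the same TMRE signal per cell as the unlit wells, giving a ratio near 1.0 within experimental scatter. FCCP should lower the signal markedly, confirming that the assay can detect depolarisation.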